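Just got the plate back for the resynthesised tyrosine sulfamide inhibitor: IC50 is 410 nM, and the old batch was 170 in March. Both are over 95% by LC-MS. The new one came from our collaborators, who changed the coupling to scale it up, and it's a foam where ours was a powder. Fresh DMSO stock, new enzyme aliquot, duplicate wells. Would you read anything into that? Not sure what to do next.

I wouldn't read much into it yet. A 2.4-fold difference is within what many enzyme assays show across several months, especially with a new enzyme aliquot, a fresh stock and only duplicates.

Run both batches on the same plate, from freshly weighed stocks, in triplicate with ten-point curves. Include a reference inhibitor and the March stock if you have them, and repeat on a second day.

1. If the batches agree, the difference came from the assay or a stock, and you can use the new material. Compare substrate concentration, enzyme activity and preincubation time with March.
2. If the new batch is still weaker, check how much compound you are really weighing. Foams trap solvent, and LC-MS purity misses both solvent and salts. Quantitative proton NMR gives the true content, so dry the foam or correct the stock accordingly. Solvent alone is unlikely to explain the whole gap.
3. If the content is fine, check stereochemistry, since the changed coupling could have racemised the tyrosine, particularly if it involved long heating with excess base, as sulfamoyl oxazolidinone couplings often do. Compare the batches by chiral HPLC or optical rotation. A racemate with one inactive enantiomer would be twofold weaker, and would need chiral separation or a remake by your original route.

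Meanwhile, ask your collaborators for their NMR and the base, temperature and time they used.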